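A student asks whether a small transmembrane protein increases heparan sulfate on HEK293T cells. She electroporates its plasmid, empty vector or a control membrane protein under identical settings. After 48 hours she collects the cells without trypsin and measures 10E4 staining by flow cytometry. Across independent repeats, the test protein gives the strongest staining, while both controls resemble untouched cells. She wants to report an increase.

The plasmids entered by electroporation. Why does that matter?

Misleading increases can arise when the transfection reagent PEI depletes surface heparan sulfate and a protein counteracts that loss. These cells never met PEI.

Could her controls still be depleted?

They stain like untouched cells, so delivery has left the baseline intact. She needs no second delivery method.

How should she proceed?

She should divide the test protein's background-subtracted median fluorescence by each control's within every repeat, and report increased surface staining if the confidence intervals lie above one.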